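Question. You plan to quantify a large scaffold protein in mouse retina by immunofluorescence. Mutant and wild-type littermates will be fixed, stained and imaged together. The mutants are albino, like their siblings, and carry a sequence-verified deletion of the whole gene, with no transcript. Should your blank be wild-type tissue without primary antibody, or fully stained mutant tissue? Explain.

Model answer. Pigment differences might seem a concern, but all the animals are albino. The larger issue is that something supposedly eliminated will define zero. Elimination is often incomplete, and a sensitive assay reveals what remains. Sugar isomers that an enzyme cannot use may still vanish from its assay, probably because traces of a filtered-out interconverting enzyme turn them into one that it can.

Such effects need a surviving source. A gene merely frameshifted at its start codon has one, since its transcript can yield up to roughly a tenth of normal protein, probably from a later ATG. Here both gene and transcript are absent, so nothing can be translated.

Use the stained mutant tissue, which also captures nonspecific binding by the primary antibody. Subtract its mean intensity from each measurement, and treat its faint staining as background.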